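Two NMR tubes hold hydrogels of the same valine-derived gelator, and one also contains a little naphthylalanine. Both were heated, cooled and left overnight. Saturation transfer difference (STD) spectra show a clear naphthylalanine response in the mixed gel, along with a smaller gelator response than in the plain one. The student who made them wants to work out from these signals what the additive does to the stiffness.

Begin with the signal's origin. Fibres are saturated, molecules leave them, and those molecules are detected in solution. Roughly, fractional STD reflects the saturated molecules released divided by the free pool. It can therefore fall through a larger pool or through slower release. Fibres also have no fixed number of sites, so even a bulky newcomer need not evict anything. The fall cannot give the direction of a stiffness change.

The denominator must be measured separately. Rigid molecules vanish from solution spectra, hence solid fraction = 1 − visible concentration/total concentration. Use fully relaxed proton spectra, a coaxial standard, plateaued intensities and equal total gelator.

The solid's composition is the next unknown. Carbon-13 cross-polarisation magic angle spinning (CP/MAS) selects rigid material, so use wet gels to avoid precipitating solutes. Disordered incorporation gives broad additive peaks. Separate crystals give sharp peaks matching pure additive and extra powder diffraction reflections.

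Transfer itself is biased at long times by relaxation and rebinding. Thus, saturate only the network, for instance at 0 ppm versus 40 ppm, for 0.25–6 seconds. Fit (I₀ − Isat)/I₀ to STDmax[1 − exp(−kt)] and compare the derivative at zero time, STDmax × k.

The interpretation follows. An additive with STD and broad CP/MAS peaks is probably incorporated, and if more gelator is solid too, stiffening is plausible. Weak STD without rigid peaks implies surface contact, possibly leaving stiffness unchanged. Neither signal implies a dissolved additive. More dissolved gelator predicts softening, so examine gelation kinetics for hindered assembly.

Exchange also averages relaxation. An incorporated additive's proton T₁ values should resemble one another and track the gelator's on heating, then diverge at melting. Strong negative additive–gelator nuclear Overhauser effects corroborate association.

Slower release remains an inference from limited evidence, and STD overlooks very slow exchange. Test the prediction by rheology, allowing that differences around 10% may be noise.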